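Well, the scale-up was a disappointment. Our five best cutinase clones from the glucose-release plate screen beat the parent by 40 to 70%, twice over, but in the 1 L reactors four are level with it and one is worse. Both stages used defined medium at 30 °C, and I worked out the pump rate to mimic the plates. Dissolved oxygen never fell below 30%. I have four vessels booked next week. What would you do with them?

I'd run the parent and your best clone at two feed rates, because my first suspicion is that the reactors didn't reproduce the plates' glucose limitation. If your pump rate came from the datasheet or a buffer calibration, it may be well off, as release can depend on the medium. With standard silicone plates and an ammonium medium, a figure obtained without ammonium could have set your pump about twice too high.

This week, measure release in cell-free wells of your medium, including its nitrogen source, along with culture biomass, residual glucose and final pH. Feed one reactor pair to match the measured glucose supply per gram of biomass, and the other at your intended production rate (or the previous rate, if clearly different). Match induction and starting glucose too, since an added batch phase leaves more cells sharing the feed.

If the feeds already match but the plates drift in pH, make pH the variable instead, comparing your setpoint with the plate value. You may have selected for acid tolerance. Also reassay retained samples from both scales together, in the same buffer and per unit biomass, and check any foam, where cutinase can collect.

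If the advantage returns only under plate conditions, rescreen your wider library under conditions closer to production. If it appears in both pairs, replicate before trusting single vessels. If it appears in neither, check the reactor cells for loss of the expression construct, since the longer seed train gives nonproducers time to take over.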